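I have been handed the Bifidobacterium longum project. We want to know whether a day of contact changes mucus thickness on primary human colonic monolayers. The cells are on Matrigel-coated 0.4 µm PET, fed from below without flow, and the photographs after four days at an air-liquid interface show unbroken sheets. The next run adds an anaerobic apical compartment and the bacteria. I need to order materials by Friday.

Those photographs only show that the cells cope in air. Without apical oxygen, a day with bacteria could kill or detach most of them. I will order 8 µm PET and collagen I, since large pores alone prevent confluence. After treating the membrane with plasma, aminosilane, and glutaraldehyde, I will gel 200 µL of 1 mg/mL collagen in a 12 mm mold, dry it at 40 °C for at least five hours, rinse, and coat with Matrigel. Evidence is limited, so I will pilot the complete exposure beside our old inserts and image entire membranes.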